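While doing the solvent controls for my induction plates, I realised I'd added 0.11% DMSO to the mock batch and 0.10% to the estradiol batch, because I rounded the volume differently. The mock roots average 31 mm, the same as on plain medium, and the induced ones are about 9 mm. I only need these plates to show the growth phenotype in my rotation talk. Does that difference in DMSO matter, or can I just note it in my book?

That difference doesn't matter, so note it in your book and use the plates. An extra 0.01 percentage points of DMSO cannot plausibly explain 31 mm versus 9 mm. The mock plates also received the higher amount and still matched plain medium, which shows that the solvent isn't limiting growth at this level.

For the talk, I'd do the following:

- Show a representative mock and induced plate side by side, at the same magnification and with a scale bar.
- Plot the individual root lengths with the mean, and give the number of seedlings, their age and the estradiol concentration.
- Describe the solvent as approximately 0.1% DMSO on the slide, keeping the exact values in your notebook.
- Include wild type on estradiol if you already have it, since someone may ask whether the inducer alone affects roots. If you don't, just add it to your next set of plates.

Scan the plates now if you haven't, before the roots grow further. Next time, dilute the estradiol to a 1000-fold stock and add the same volume of stock or DMSO to each bottle, so there is nothing to round.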